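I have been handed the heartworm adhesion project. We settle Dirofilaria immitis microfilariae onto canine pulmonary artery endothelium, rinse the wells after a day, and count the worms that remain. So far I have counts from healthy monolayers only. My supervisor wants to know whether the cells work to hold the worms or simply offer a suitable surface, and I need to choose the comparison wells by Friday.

I need cells that are inactive but otherwise little changed. Formaldehyde is tempting, yet aldehydes can make human endothelium at least ten times stickier for Brugia, while unfixed, azide-treated cells bind about as usual. Results vary between labs, so I must try both treatments with heartworm.

My inert arm will get sodium azide for two hours at 37°C, then five warm PBS washes. I will titrate to the lowest dose that stops metabolism and preserves confluence. Most importantly, I will measure activity and coverage after washing and at 24 hours, since cells that recover are just another live arm. Sluggish worms would warn me of carryover.

Live, azide-treated and coated empty wells will share one serum. Fixed wells will address surface modification separately, with an inoculum that keeps them countable.

For each independent run I will take ln(azide count/live count), then exponentiate the 90% t interval for the mean. An interval inside my preset margin means ongoing metabolism is dispensable. A clear drop, with cells and worms intact, suggests that it contributes.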